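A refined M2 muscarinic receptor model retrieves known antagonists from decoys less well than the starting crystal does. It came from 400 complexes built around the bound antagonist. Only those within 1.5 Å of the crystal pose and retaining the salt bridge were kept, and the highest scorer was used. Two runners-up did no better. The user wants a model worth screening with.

Every model tested passed the same pose filter, so only one binding pattern has been tried. Refinement can tailor such pockets to one chemotype and shut out others, however accurate the pose. A rejected complex, even one without the salt bridge, may offer a more useful empty pocket.

Return to all 400 and remove both filters. Retain roughly 25 by summing normalized docking and protein-quality scores equally. Record each residue's interaction types as a fingerprint, then build a hierarchical tree using 1 − (shared interactions / interactions in either complex). Cut near 0.6 and test the best scorer on every branch, including solitary and flipped ones.

Repeat the antagonist and decoy docking with the crystal alongside, using the best of three runs. For each antagonist family, divide the fraction recovered in the top 1%, 5%, and 10% by the fraction of the library taken. Choose the pocket covering the families you need.

This remedy has been examined on few receptors and may yield no improvement. Check any gain on unused antagonists, and otherwise screen with the crystal.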